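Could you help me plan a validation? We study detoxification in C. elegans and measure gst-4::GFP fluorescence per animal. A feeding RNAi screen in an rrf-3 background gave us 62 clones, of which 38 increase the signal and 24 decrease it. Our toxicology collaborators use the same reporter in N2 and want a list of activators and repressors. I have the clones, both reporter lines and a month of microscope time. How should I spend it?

Reserve part of that month for clones that work backwards in N2. Many effects will just get smaller, but rrf-3 animals can differ in both the severity of depletion and the tissues affected. A gene could therefore look like an activator in your line and a strong repressor in theirs. Tell your collaborators to allow for a few such cases. The evidence is narrow and comes from another readout, so treat this plan as a reasoned way to find out.

1. Image both lines in the same sessions at the same developmental stage. Use two-sided tests, and do not require agreement with the screen for a clone to pass.
2. Include empty vector and a control expected to act alike in both lines. For your reporter, skn-1 RNAi should lower fluorescence.
3. Compute log2(clone fluorescence / empty-vector fluorescence) within each line. Plot N2 against rrf-3 with the identity line and both zero axes. Examine the opposite-sign quadrants even if the correlation is excellent.
4. Sort clones into retained, weakened, unresolved and reversed. The last group needs confidence intervals on opposite sides of zero, followed by an independent repeat.
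5. Look through those animals' images for arrest, small bodies or damaged intestines, which could shift fluorescence indirectly.
6. Feed rrf-3 worms each reversed clone diluted with increasing amounts of empty-vector bacteria. If the response crosses over to the N2 direction, knockdown depth is the likely explanation. If it only fades, compare intestinal with neuronal knockdown, since enhanced RNAi may reach neurons where the gene has an opposing role. Keep gut-specific genes in the dilution test, because depth can matter within one tissue.
7. Check a mutant allele or tissue-specific rescue before listing any reversed gene as an activator or repressor.

Send the reversals as their own list, noting that batch effects or rrf-3 physiology may also contribute.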